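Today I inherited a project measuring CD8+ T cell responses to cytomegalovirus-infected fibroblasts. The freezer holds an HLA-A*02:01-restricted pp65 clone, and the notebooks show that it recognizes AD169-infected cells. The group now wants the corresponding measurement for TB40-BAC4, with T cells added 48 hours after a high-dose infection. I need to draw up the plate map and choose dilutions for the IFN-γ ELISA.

The natural first move is to assume a somewhat weaker response than with AD169 and reuse its dilutions. But this design can yield background alone, even with IFN-γ pretreatment and with US2, US3 and US6 missing from the virus. AD169's heavy pp65 load probably gets presented before evasion sets in. With less antigen, US11 appears to be enough.

So I will run the TB40-BAC4 supernatants neat and dilute only the positive controls. My map needs uninfected, peptide-loaded and AD169-infected targets, all from one line carrying HLA-A*02:01 and HLA-C*07:02. I will also test an HLA-C*07:02-restricted IE-1 clone, since that allotype largely resists US11.

For each clone I will calculate (infected − uninfected) / (peptide-loaded − uninfected). A pp65 value near zero, with working peptide and IE-1 responses, would indicate poor presentation. If both clones see only peptide, I will stain for IE-1 to check infection.

The evidence is narrow and laboratories disagree. Engineered T cells added at infection can respond, so I will pilot timing, dose and effectors individually from a single stock.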